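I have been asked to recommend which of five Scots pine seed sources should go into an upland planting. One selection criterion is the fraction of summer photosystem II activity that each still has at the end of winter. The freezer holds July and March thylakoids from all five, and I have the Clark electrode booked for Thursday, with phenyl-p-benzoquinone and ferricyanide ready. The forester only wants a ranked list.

My ranking depends on those March rates. In air-saturated buffer, pine thylakoids consume oxygen under light despite both acceptors, especially after winter, so I could penalize a seed source merely for stronger uptake. Dark subtraction would miss this entirely.

For every sample, I will bubble nitrogen until the chamber reads zero, add thylakoids in darkness, and bubble back to zero to remove the oxygen they bring. Then I will stop the gas, seal without bubbles and illuminate promptly. My March-to-July ratios will use early net slopes per unit chlorophyll, before accumulating oxygen revives the uptake.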